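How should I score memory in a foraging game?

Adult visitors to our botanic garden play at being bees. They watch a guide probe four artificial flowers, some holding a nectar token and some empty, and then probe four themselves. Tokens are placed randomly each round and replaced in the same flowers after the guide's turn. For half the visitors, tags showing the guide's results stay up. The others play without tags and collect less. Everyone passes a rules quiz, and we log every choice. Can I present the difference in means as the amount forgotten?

Classify each visitor's strategy first. Removing the tags can lead a minority to retrace the guide exactly, empty flowers included, even after practising and passing a quiz. They have remembered every location, yet in an average they look forgetful.

Using rounds where the guide found at least one empty flower, mark visitors who repeated all four choices at least half the time. Compare their share between groups, then report the gap with and without them. If it mostly vanishes, it points to those visitors. That breakdown is only descriptive, since removing tags affects who copies.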